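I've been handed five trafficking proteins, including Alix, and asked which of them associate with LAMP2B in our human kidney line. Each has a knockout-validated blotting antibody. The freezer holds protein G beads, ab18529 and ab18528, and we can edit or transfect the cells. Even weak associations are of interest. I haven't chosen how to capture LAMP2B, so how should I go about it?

Misidentified candidate bands are the familiar hazard, but those five antibodies are already validated.

It's the bait whose identity is open, since it has close relatives and I'm being asked to believe small signals. If the capture step takes in a relative, that protein's strong partners can appear as my target's weak ones.

The natural pick, ab18529, is sold for LAMP2B but also brings down substantial LAMP2A, probably through its similar tail. LAMP2A associates with Alix and CD63, so I could score Alix as a hit, and perhaps others, without LAMP2B contributing anything.

I'll first run ab18529, anti-LAMP2A ab18528 and IgG on equal portions of lysate, blotting each eluate for both isoforms and all five candidates. That should show how mixed the capture is with our lot. Meanwhile I'll make an exon 9A knockout and check that it keeps LAMP2B and the candidates. If editing stalls, I can express tagged LAMP2B near endogenous levels, leaving its tail free. Otherwise I'll repeat the ab18529 pulldown in the knockout, and list as partners only those proteins that still come down there and drop out when LAMP2B is deleted.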